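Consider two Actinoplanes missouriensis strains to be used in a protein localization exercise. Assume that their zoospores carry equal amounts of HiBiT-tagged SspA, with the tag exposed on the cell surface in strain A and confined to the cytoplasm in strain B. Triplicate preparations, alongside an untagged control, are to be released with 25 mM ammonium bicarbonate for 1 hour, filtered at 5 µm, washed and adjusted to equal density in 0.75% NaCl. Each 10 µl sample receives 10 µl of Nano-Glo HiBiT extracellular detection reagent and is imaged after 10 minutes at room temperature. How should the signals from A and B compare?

HiBiT gives no light by itself. It must bind the larger LgBiT fragment to form an active luciferase. The extracellular reagent supplies LgBiT and substrate without a lysing detergent, and LgBiT, at about 18 kDa, cannot cross an intact cell membrane. With equal amounts of tagged protein and equal spore densities, the comparison therefore comes down to whether LgBiT can reach the tag.

In strain A it can, and 10 minutes at room temperature is enough for this high-affinity pair to assemble. In strain B the membrane keeps the two fragments apart.

Could the preparation break open enough B spores to erase the difference? A large fraction would have to become leaky. Dilute ammonium bicarbonate is a mild medium in which these walled zoospores are released alive, a 5 µm filter lets them through while holding back hyphae and debris, and 0.75% saline is gentle. Washing also removes any tagged protein spilled earlier. An occasional damaged spore might glow, but that would add little to the total.

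Strain A should give a clear luminescent signal associated with the zoospores in all three preparations, while strain B should be much darker, at or close to the background of the untagged control.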